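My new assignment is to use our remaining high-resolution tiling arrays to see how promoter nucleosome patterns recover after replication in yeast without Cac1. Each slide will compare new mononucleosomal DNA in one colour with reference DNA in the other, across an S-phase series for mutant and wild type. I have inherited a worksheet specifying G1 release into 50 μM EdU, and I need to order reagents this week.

Each array ratio comes from cells copying their DNA, followed by digestion, selection of the copied fragments and hybridization. Anything the label does to those cells is therefore built into the signal before it reaches the slide.

That makes the worksheet risky. Wild type copes with 50 μM EdU, whereas cac1Δ can switch on its checkpoint and struggle through S phase. Neither dye swaps nor later sampling would disentangle that from defective assembly.

I will order ¹³C₆,d₇-glucose, ¹⁵N-ammonium sulphate and CsCl. Both strains will grow until fully heavy, spend 90 minutes in alpha factor, and stay arrested for another hour in light medium. I will release them at 23°C without EdU, fix the series, digest with MNase and band the purified DNA in CsCl. Dialysed heavy-light DNA becomes my nascent channel, with heavy-heavy from the same digest as reference.

Early signal should spread from origins similarly in both strains. I must accept about sixfold enrichment and nothing much younger than five minutes. Since the EdU evidence is only qualitative, I will also check progression and checkpoint activation in small cultures with and without it.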